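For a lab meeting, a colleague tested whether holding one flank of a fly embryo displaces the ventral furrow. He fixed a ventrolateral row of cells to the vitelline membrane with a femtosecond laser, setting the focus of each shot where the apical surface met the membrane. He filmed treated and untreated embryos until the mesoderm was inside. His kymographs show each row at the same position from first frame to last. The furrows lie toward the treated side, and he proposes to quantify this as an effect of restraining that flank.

Measure the furrow's offset from the original ventral midline, just as he proposes. Define that midline in frames taken before the tissue moves, count displacement toward the row as positive, and compare treated with untreated embryos at a matched stage. Each embryo contributes one value, and the row can be treated as stationary for the whole recording.

That last assumption fails when the laser is focused 2–5 μm inside the tissue. Such a row holds for a while and then separates from the membrane, so later frames show a flank that is moving again. A short recording can hide this, because lateral cells hardly shift while the furrow first forms.

Here, every shot was placed at the contact between cells and membrane, which is the position that gives lasting attachment. His kymographs also span the full period of pulling, so they would have revealed any row tearing free. He has no reason to shorten the analysis or remake the embryos. A furrow displaced toward a single intact row is the expected response, and his reading stands.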